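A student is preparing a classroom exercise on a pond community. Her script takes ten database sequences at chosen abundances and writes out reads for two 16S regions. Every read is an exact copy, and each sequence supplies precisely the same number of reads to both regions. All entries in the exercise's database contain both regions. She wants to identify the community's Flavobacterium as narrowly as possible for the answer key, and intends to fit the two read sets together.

Let x(j) be the frequency of reference j. Set A(r,i,j) to one if j gives read i in region r, and to zero otherwise. The model predicts the read proportions within each region as

y(r,i) = Σ A(r,i,j) x(j), summed over j.

In laboratory data, PCR weights each term by an efficiency that depends on reference and region, while errors move counts onto other sequences. The true x then fails to satisfy the equations, and a joint fit may recruit extra references. That is when separate regional fits are worth comparing.

Here the script makes exact copies in equal numbers, so the true x satisfies every equation. If S₁ and S₂ are the sets of nonnegative solutions for the two regions, the joint solutions are S₁ ∩ S₂. This set contains the truth and admits nothing that either region excludes.

She should therefore run the joint fit as intended, collect all Flavobacterium groups, and put their members in the key. References identical across both regions will remain tied.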